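A second opinion is worth little if it inherits the first one's blind spot. Sports scientists who shine near-infrared light into a working thigh may check its oxygen level with a more distant detector and get the same answer. Yet both signals include overlying fat, whose oxygenation changes less, so both probably understate the muscle's decline. Moving the detector leaves the likely source of bias in place.

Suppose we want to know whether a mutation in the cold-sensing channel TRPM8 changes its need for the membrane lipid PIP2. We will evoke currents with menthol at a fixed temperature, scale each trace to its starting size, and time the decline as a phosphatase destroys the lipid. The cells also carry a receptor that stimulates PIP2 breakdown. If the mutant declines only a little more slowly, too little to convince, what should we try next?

The receptor is handy, but using it resembles moving the detector. Both experiments view lipid binding through the channel's response to a dwindling supply, so both include whatever lag the channel adds. Two modest delays could become one confident, mistaken claim of tighter binding.

There is precedent in Kv7 potassium channels, where a mutant can withstand phosphatase and receptor alike and still require more PIP2. Slow lipid exchange is the proposed explanation, and whether TRPM8 behaves similarly needs checking.

The next experiment should therefore raise the supply. Express mutant and wild type with and without the lipid-making enzyme PIP5K, holding channel DNA and stimulation constant, and compare unscaled current per unit of membrane. If surface expression is normal, a basal deficit that the enzyme erases would suggest a greater need for PIP2. Partial rescue leaves the matter open. Either way, present rates of decline and recovery separately from affinity.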